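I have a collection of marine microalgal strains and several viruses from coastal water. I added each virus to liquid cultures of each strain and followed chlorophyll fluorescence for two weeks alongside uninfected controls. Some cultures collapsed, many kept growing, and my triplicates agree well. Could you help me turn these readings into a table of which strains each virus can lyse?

Before making the table, test every pair in soft agarose as well. A virus that leaves a liquid culture green can still clear the same strain on a plate, and liquid replicates cannot reveal this. Embed growing cells in 0.15% agarose, spot 3 µl of lysate in duplicate, and read clearing after seven days. Rerun the liquid test alongside with the same lysate, starter cultures, light and temperature, since occasional pairs lyse only there. Give each format its own column, call reproducible disagreements assay-dependent, and record double negatives as "no detected lysis".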